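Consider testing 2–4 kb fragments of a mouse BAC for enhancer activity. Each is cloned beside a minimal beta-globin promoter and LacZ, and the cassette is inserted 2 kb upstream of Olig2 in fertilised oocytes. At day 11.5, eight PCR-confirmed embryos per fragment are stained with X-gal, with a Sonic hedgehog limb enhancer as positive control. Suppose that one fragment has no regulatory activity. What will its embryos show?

Your blue signal starts with transcription from the minimal promoter, so the first question is what can drive it. Your inactive fragment contributes nothing, but the promoter is designed to respond to enhancers and cannot tell whether they came with the construct. Placed 2 kb upstream of Olig2, it sits within reach of the elements that drive that gene, which are strongly active at day 11.5.

With random integration, such capture gives different patterns in different embryos, and requiring a shared pattern filters it out. Here every correctly targeted embryo has the same neighbours, so the background reproduces too. Competition from the Olig2 promoter could weaken it, but you describe no insulation, and little transcription is needed.

From there, the RNA yields stable beta-galactosidase, which accumulates and deposits insoluble blue product locally. The enzyme can also persist in motor neurons that have already switched Olig2 off, broadening the pattern. Mosaicism may make staining patchy, while PCR confirms only that the cassette is present, or correctly placed. Your Sonic hedgehog control shows that the reporter works, but does not establish a blank background.

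Expect most correctly targeted embryos to show reproducible Olig2-like staining in the ventral spinal cord, especially the motor neuron progenitor domain, and parts of the hindbrain and ventral forebrain. The positive control will probably show this alongside its posterior limb bud signal. Run a promoter-only cassette at the same site and credit fragments only with activity beyond that. To test for neural enhancers, move to a neutral site such as H11.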